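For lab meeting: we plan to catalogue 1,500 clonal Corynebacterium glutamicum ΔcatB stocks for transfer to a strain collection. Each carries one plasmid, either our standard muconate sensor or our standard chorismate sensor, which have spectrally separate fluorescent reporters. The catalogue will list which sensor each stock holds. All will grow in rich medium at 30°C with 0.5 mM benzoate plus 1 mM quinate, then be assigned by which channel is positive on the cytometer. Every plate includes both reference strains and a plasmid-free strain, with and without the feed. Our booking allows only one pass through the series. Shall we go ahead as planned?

The cytometer will register which fluorescent protein a stock makes, and each clonal stock carries the gene for only one of the two. That makes the assignment robust to most of the metabolism. Even if benzoate, quinate or one of their products activated the other sensor, that sensor could still produce only its own colour. Leaky expression would likewise point to the correct plasmid.

A signal in the wrong channel would have to come from spillover, autofluorescence or cells from another well. The reporters are spectrally separate, and your reference and plasmid-free strains, with and without feed, show the spillover and background on every plate. Ordinary carryover would appear as a small minority of events and would not reverse the call for a clonal population.

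Absence of signal is the other possibility. Benzoate is converted through catechol to muconate, which accumulates without CatB, while quinate supplies intermediates of the shikimate pathway leading to chorismate. Rich medium could dampen uptake or the chorismate response, and some quinate will be catabolized. However, these are your standard sensors, and both references experience the same medium and combined feed, so inadequate induction would be evident on the plate. You also need only enough signal to distinguish a positive from background. A stock that grew poorly or lost its plasmid would be negative in both channels and remain unassigned, since neither identity is inferred from the absence of the other colour.

Having only one pass would matter more if you were ranking sensor performance, but each well supplies many cells for a simple two-way call. I see little risk of putting the wrong sensor in the catalogue, so go ahead as planned.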